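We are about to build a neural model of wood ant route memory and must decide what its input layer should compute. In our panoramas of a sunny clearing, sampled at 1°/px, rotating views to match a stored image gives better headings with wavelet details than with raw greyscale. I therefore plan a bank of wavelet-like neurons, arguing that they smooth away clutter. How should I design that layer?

Establish that you need those neurons first. Wavelet details erase uniform bright sky, which handicaps raw greyscale, so sky removal could explain your whole gain. Zero the sky in stored and current views, keep other intensities, confirm that skyline contrast falls, and remeasure displacement tolerance. At 1°/px, this can put pixels ahead of wavelets. If pixels match or beat them, a sky-suppressing input accounts for your result. Build the wavelet layer only if it beats that baseline. Test 0.5°/px as well, since its likely benefit comes from fine distant detail, which smoothing destroys.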